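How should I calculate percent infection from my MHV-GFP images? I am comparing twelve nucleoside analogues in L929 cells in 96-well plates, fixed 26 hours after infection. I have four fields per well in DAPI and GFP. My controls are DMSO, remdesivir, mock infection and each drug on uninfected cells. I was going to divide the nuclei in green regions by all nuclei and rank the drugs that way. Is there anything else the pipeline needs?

Images like yours capture cells partway through a sequence: they become infected, turn green, fuse and die. In this system GFP peaks at roughly 20 to 24 hours and fades rapidly as cells die. By 26 hours, some syncytia may remain only as attached, nonfluorescent cells full of clustered nuclei.

Your ratio would call those nuclei uninfected, and the total nuclear count might give no warning. DMSO wells probably suffer most. If half their infected nuclei were dark, a drug that halved infection and left it all bright would appear inactive.

**Add a syncytium mask built only from DAPI.** Segment nuclei without excluding large clumps, merge close neighbours using CellProfiler's SplitOrMergeObjects, and keep clusters above a minimum area or nuclear count. Tune distance and size against hand-marked syncytia, dark ones included. Equally dense mock wells should yield almost none.

Next, threshold GFP against the mock wells. Report GFP area, nuclei, syncytium count and cluster area, all normalised to imaged area. You need cluster area because merging syncytia can lower the count.

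For ranking, divide the nuclei inside either mask by all nuclei, counting overlaps once. If clumps will not separate, substitute DAPI-positive area in both numerator and denominator. Convert each infection measure to inhibition with 100 × (DMSO − treated) / (DMSO − mock), using that plate's control means.

Remdesivir should lower GFP and syncytia and preserve nuclei. A dim well full of syncytia suggests late infection or quenching, and a dim, sparse well suggests toxicity or detachment. Your drug-only wells will expose clumping caused by a compound.

The combined score needs validating, and the true bias is uncertain, so overlay the masks and tally dark syncytia by condition. Detached cells cannot be recovered. Next time, pilot the timing with GFP, brightfield and Annexin V, then fix at or just before peak fluorescence.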